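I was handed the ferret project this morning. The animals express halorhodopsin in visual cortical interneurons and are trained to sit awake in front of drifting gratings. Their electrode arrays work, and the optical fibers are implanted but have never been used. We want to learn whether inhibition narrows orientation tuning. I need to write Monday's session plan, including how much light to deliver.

I must start dim and stop increasing the light once spontaneous firing clearly rises. That becomes this ferret's setting, because brightness alone won't tell me how much inhibition I've removed. Pushing toward complete silence could erase grating responses and leave the cortex bursting for good, so calibration itself could spoil my control trials too.

Nobody has quantified that danger, and labs' experiences with bright light conflict, so I'll check it here. I'll save firing rates, burstiness, and grating responses before the first pulse, then confirm that their light-off values hold after calibration and at the close.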